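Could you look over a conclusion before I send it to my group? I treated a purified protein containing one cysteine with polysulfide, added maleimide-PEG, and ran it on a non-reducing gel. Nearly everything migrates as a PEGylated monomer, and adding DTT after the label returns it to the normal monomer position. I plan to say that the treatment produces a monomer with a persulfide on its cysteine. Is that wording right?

That wording could describe a monomer your treated sample never contained. Polysulfide can join subunits through a sulfur bridge that breaks during labeling, so even a completely dimeric sample can give your result.

Repeat the treatment and leave one aliquot without maleimide-PEG or DTT. Run it beside the other two, non-reducing and unboiled. In that lane, divide dimer intensity by dimer plus monomer intensity to estimate crosslinking. If it is already monomeric, a persulfide or longer chain is supported. Until then, report a DTT-reversible adduct consistent with either a persulfide or a labile bridge.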